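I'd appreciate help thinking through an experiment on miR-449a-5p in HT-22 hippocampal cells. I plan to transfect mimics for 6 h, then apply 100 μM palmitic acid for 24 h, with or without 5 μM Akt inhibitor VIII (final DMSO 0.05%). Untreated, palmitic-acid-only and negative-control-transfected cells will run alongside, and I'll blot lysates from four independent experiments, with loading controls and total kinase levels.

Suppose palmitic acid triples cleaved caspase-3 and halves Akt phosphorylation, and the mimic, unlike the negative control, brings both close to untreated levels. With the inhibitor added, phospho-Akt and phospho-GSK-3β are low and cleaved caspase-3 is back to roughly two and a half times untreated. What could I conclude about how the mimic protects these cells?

My first thought is whether the solvent could explain the reversal. DMSO would have to raise cleaved caspase-3 about two and a half times while suppressing Akt signalling. At 0.05%, roughly 7 mM, it is normally well tolerated, so that is very unlikely. Low phospho-Akt and phospho-GSK-3β are just what the inhibitor should produce. I'd match DMSO across wells, but I wouldn't doubt the result over it.

I also wonder whether blocking Akt causes apoptosis regardless of the mimic. That is more plausible, although caspase cleavage returning to nearly the palmitate level, without overshooting, fits a loss of protection. Inhibitor-only cells and negative-control-transfected cells given palmitate plus inhibitor would size this up. If the mimic adds little benefit once Akt is blocked, dependence is well supported.

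I would conclude that the mimic reduces palmitate-induced apoptotic signalling, most likely largely by preserving Akt activity. The inhibitor removes roughly three quarters of the rescue, and the negative control argues against a transfection effect. GSK-3β phosphorylation reports on Akt activity here, but doesn't show that GSK-3β mediates protection. The microRNA's direct target remains unidentified, and a claim about survival itself would need a cell-death measurement.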